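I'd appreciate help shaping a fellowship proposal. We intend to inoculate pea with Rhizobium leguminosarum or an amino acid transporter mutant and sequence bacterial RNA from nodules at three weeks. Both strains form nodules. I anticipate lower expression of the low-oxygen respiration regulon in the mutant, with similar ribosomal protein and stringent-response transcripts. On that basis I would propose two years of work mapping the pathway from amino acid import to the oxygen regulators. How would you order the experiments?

Start by finding out whether the mutant can induce an unrelated gene in a three-week nodule, because the two years depend on that. Inside host cells, an uptake mutant can lose the ability to induce genes broadly while its ribosomal and stringent-response transcripts resemble wild type. This has not been established for rhizobia, but your expression profile alone could not distinguish it from the pathway you propose.

1. Introduce the same stably maintained, inducible reporter into both strains. Choose one unconnected to oxygen, nitrogen or the missing transporter, and show that it works in free-living cultures.
2. Grow separate plants for two sampling times, one when young nodules first contain bacteria and one at three weeks. Include inducer and vehicle groups for each strain.
3. Work out inducer delivery and exposure using wild-type nodules, and then treat both strains identically. Induce while the bacteria are still in the nodule, since that is where the RNA comes from. GFP-type proteins need oxygen to mature, so choose a readout that works in nodule tissue.
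4. Section the nodules, counterstain all bacteria, and image at least ten fields per sample. Calculate reporter-positive bacteria as a fraction of those stained, comparing with vehicle and same-age wild type.
5. Revisit delivery and detection if wild type stays dark or the mutant responds at neither age.

If the mutant responds in young nodules and then loses that response while wild type keeps it, treat the defect as general and build the proposal around that. Restoring the transporter would not rescue the pathway argument, since complementation can correct a general defect too.

If both strains respond at three weeks, go on to the oxygen regulators and the local oxygen conditions in the nodules. Should the deadline come first, describe any difference simply as reduced expression of the regulon, and make the reporter experiment your first aim.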